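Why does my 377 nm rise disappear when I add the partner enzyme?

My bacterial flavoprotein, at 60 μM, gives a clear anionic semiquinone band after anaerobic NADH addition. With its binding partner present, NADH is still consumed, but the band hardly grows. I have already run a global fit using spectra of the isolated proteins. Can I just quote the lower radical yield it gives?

Not yet. Bound semiquinone may absorb less, so your fit could show a decrease even if the yield rose.

Freeze matched endpoints with and without partner, and quote yields from electron paramagnetic resonance (EPR). Compare double integrals with known spin standards at identical, nonsaturating settings, allowing for any resting-protein signal.

Also add partner anaerobically to semiquinone made beforehand, without further reductant. If absorbance falls below the dilution-corrected sum of the separate spectra while the EPR count holds, binding is hiding radical. The precedent is a single protein pair, so test yours.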